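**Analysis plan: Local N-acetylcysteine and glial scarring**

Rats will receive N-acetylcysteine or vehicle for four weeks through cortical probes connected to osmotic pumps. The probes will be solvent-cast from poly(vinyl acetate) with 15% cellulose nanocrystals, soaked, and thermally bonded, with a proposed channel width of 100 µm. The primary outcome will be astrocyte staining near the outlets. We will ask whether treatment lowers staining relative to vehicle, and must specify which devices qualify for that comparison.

Use only probes whose dried films were pressed on the mold at 90 °C for one hour, and reduce the channel width to 50 µm. With casting alone, the proposed channels would be at most about half as deep after soaking and bonding. Pressing prevents that loss, but some 100 µm channels still collapse once in rat cortex. Animals counted as treated could then be underdosed, pulling the estimated effect toward zero. Both groups will therefore receive pressed 50 µm probes, and the primary comparison will be made between those groups.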